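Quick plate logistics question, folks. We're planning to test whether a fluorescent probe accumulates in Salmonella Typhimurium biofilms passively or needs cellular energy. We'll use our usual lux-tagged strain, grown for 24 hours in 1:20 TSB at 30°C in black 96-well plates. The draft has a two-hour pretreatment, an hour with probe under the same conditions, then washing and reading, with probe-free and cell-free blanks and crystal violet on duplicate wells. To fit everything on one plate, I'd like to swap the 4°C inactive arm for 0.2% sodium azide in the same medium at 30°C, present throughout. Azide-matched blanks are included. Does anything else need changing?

Cold and azide would fill the same column on the plate map, but they do different things to Salmonella. Cold slows nearly every enzyme and transporter. Azide chiefly inhibits haem-copper respiratory oxidases and some ATPases, and Salmonella has ways around that. Its cytochrome bd oxidase is comparatively resistant, and it can make ATP by fermentation. At about 30 mM, azide may well stop growth, but cells that have stopped growing can still power transport.

Does the dilute medium remove that concern? Standard TSB at 1:20 still supplies roughly 0.7 mM glucose when fresh, along with peptides, so using it for pretreatment and labelling provides fuel. Nor is the biofilm metabolically uniform. Cells in oxygen-poor regions may already depend little on aerobic respiration. If probe accumulation were unchanged by azide, I could not tell passive entry from uptake running on the remaining energy, and that is the very distinction the experiment is meant to make.

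The other controls do not close this gap. Azide-matched blanks deal with optical background, cell-free wells with probe sticking to plastic, and crystal violet with biomass lost during treatment. None reports energy status. The lux tag comes closer, since light output needs ATP and reducing power, and a persistent glow would show that metabolism continues. But light also needs oxygen, so it says least about the cells most likely to be fermenting. Dimming alone would not persuade me that transport had lost its supply.

The cold arm has its own weakness, because chilling stiffens membranes and slows passive entry too. Similar accumulation at both temperatures would favour a passive process, while a drop in the cold would be consistent with energy dependence without proving it. Even so, I can rely on cold to suppress metabolism strongly throughout the biofilm, whereas azide risks a false conclusion of passive uptake for the sake of saving one plate.

I would skip the swap and keep the 4°C arm on a second plate, seeded from the same culture and carrying its own blanks.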